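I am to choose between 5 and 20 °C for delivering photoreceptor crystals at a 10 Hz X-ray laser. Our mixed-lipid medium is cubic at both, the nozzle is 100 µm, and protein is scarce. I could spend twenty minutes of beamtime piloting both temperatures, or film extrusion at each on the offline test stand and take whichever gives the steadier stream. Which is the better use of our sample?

One option watches the material without the disturbance it will face during measurement. When a probe is violent enough to break a stream, the amount left in its path depends on how the stream responds, and that response can vary with temperature. An undisturbed rehearsal misses this, and neatness may say little about yield.

Our disturbance is the X-ray pulse. On the stand I might see only a slightly fatter, less regular cold stream and reject it. I could be discarding the condition that gets the most patterns from our protein.

Under pulses, a warm cubic phase tends to break off cleanly, whereas a cold one can extrude wider and heap into lumps, probably because it is stiffer. The added path can bring about twice as many hits from one nozzle. Multiple crystals probably account for the lower fraction that index, and the number of indexed frames still comes out ahead. Support for this is narrow, and our medium and pulse rate differ, so I need to see whether it holds for us.

I'll take the pilot, using one batch at the same flow rate for both temperatures. I'll record the interaction point with the beam on and average dozens of widths, since lumps fluctuate. After checking unindexed hits for overlapping lattices and confirming that resolution holds, I'll choose the temperature that gives more indexed frames per collected frame, even if its stream looks worse.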